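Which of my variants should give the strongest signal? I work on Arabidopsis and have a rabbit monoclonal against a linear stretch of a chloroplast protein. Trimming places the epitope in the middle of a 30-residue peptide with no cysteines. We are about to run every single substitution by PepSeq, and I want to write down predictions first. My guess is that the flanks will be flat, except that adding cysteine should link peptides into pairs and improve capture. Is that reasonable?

I would change both predictions. Expect a lone cysteine to lower enrichment wherever you put it, including the distant ends. Disulfide formation might explain the loss, but that is untested. Expect the other flanking variants to scatter, sometimes far above or below wild type, without a dependable direction for any amino acid.

Run the variants and wild type in triplicate, with buffer-only controls and plenty of nonbinders. Then group the flanking Z scores by the residue introduced. The median of cysteine-variant Z divided by wild-type Z estimates your cysteine penalty. The spread of the remaining variants shows how far context alone moves the signal.

This matters when you map contacts, because assuming flat flanks makes every dip look meaningful. Require most substitutions at a position to abolish binding. With a strong parent, try mean Z below 5 for at least 12 of 19, and check that the position falls inside your trimmed epitope. Never call a contact from cysteine alone.

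The cysteine pattern rests on few antibodies, so let your own flanks confirm it.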